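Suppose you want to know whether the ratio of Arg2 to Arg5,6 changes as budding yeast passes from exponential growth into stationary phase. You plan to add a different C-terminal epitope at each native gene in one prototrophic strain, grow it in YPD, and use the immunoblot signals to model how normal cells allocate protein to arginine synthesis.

Each band reports on a cell carrying both tags, so your model assumes that cell is normal. Yet in at least one S. cerevisiae background, these individually tolerated tags together create an arginine requirement. YPD conceals it, and the failing pair varies with genotype. It follows that you must test the combination itself, without arginine, in every genotype used.

Spot washed, serially diluted cells of two independent, verified double-tagged isolates beside matched untagged and both single-tagged strains on minimal plates with and without 1 mM arginine. If both isolates match the controls, begin sampling. Otherwise, build the model from separate single-tagged cultures.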